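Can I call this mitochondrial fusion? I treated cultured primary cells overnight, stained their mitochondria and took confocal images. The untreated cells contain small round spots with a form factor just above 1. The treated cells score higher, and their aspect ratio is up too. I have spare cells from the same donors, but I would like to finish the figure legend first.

**Best answer:** For now, write "mitochondria became less circular, which could reflect elongation or budding during fission."

Form factor is perimeter²/(4π × area), and your controls are already near its minimum. Almost any deformation will push them upward. A rod three times as long as it is wide scores about 1.5, but so does a circle touching a bud a quarter of its diameter. Buds also raise aspect ratio, and a confocal microscope can miss the narrow neck.

You need an independent measure of size. Repeat the treatment on your spare cells and fix them for transmission electron microscopy at the time point you imaged. Measure the greatest edge-to-edge distance of about 100–150 mitochondrial profiles per condition, spread over several donors. Compare distributions as well as donor means, because sections cut at arbitrary angles.

If treated profiles are smaller, write "consistent with fragmentation," despite the higher score. If they are longer and your raw images show continuous tubules, you have support for elongation. A claim about fusion rate would need live imaging.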